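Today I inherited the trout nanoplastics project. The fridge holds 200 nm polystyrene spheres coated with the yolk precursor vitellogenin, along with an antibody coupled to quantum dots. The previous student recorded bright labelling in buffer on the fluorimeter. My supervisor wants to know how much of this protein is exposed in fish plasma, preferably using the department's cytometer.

That brightness tells me little about exposure in plasma, where loosely associated proteins may cover the coating. At 50% plasma I should budget for losing 80–95% of the signal, even without free vitellogenin. The evidence is narrow and may not transfer to trout, so I need my own paired measurement.

I cannot resolve these spheres individually. I will start around 10¹¹/mL, deliberately crowding the beam, and check that scatter exceeds a probe-only blank and a twentieth of the buffer fluorescence is detectable. Keeping concentration and settings identical, I will titrate probe in buffer and depleted plasma, read the tubes unwashed and compare fitted plateaus.

Would a dim tube mean the coating had come off? I can test that by washing plasma-treated spheres and staining them in buffer, where recovery would show it stayed. Could plasma simply dim the dots? Spheres stained and washed before entering plasma will answer that. If both are as bright as the buffer sample, and an assay confirms depletion, I can report that plasma restricts antibody access.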